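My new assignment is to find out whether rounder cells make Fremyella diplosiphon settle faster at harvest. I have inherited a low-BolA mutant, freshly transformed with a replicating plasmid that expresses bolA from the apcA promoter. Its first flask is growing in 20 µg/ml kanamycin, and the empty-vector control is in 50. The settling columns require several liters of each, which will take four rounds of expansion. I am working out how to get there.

My settling curves depend on intact cells four transfers from now, and one healthy flask cannot promise that. Initial growth can make the tolerable dose look about four times higher than it is. Selection probably enriches cells with more plasmid until BolA kills them, although that mechanism is unconfirmed.

Before scaling up, I will split the culture across 25, 12.5, 6, 3 and 1.5 µg/ml, with plasmid-free cells alongside. I expect to end up around a tenth of the control's dose, and would expect less in a wild-type host. At each of several transfers I will spin down a sample. Blue or pink liquid above the pellet means lysis and rules that dose out.

I will expand at a concentration that keeps both the cells and the plasmid. Should plasmid-free cells survive there, I will rely on early passages and frequent plasmid checks instead of adding kanamycin. Then I will move the control to the same dose and confirm elevated BolA by immunoblot. Otherwise, I might spend weeks timing how fast debris sinks.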